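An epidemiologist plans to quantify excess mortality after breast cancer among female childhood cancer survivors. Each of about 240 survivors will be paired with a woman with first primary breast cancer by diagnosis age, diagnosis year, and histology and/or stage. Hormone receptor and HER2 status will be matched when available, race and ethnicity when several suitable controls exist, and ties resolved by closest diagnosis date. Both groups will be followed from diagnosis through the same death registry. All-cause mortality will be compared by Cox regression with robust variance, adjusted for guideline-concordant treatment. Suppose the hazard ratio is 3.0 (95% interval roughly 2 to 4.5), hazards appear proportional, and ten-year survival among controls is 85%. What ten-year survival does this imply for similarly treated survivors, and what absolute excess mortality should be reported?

Under proportional hazards, survival in one group equals survival in the other raised to the power of the hazard ratio. Ten-year survival among similarly treated survivors is therefore 0.85³, or about 0.61. Mortality is about 39%, against 15% in controls. Tripling 15% to get 45% would overstate it, because the ratio applies to the death rate among those still alive.

Could imperfect matching distort the ratio enough to matter? Age, diagnosis year and tumor characteristics are matched directly, so the remaining differences should be modest. Race and receptor status are matched less completely, but a factor must be both strongly prognostic and badly unbalanced to have much effect. For example, one that doubled mortality and affected 30% of survivors versus 20% of controls would inflate the ratio by only about 8%. That is small beside the stated interval, so the estimate can be used as it stands.

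Applying the interval limits gives survival of 0.85² ≈ 72% and 0.85^4.5 ≈ 48%. These bounds are approximate because they treat control survival as fixed.

The implied ten-year survival is **about 61%** (roughly 48% to 72%). The absolute excess all-cause mortality to report is **about 24 percentage points** (roughly 13 to 37), or about 24 additional deaths per 100 survivors within ten years of breast cancer diagnosis.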